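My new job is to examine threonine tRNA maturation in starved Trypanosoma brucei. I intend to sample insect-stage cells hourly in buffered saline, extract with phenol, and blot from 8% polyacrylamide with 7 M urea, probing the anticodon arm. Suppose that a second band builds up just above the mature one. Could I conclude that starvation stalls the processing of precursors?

I would be turning "slightly slower" into "slightly longer", with a probe that says nothing about either end. For a molecule rich in stable hairpins, that step is unsafe. Some structure can persist under denaturing conditions, so a small deletion might slow a molecule by altering its shape.

Here I could mistake the removal of nucleotides from finished tRNA for a failure to remove them from unfinished tRNA, and go hunting for a processing defect that doesn't exist.

In fact, starved T. brucei makes a threonine tRNA lacking its three-nucleotide CCA tail, and on this gel it runs above the intact form. Whether folding is responsible remains unsettled. Trimming is therefore my leading candidate, and the ends must decide. I'll reprobe for the leader and trailer, which should detect a precursor but not a trimmed tRNA. I'll also treat a portion with CCA-adding enzyme, which should bring a trimmed band down to the mature position. If it does, I'll still want the band to vanish on refeeding, and tailless sequencing reads to rise along with it, before I give it a name.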